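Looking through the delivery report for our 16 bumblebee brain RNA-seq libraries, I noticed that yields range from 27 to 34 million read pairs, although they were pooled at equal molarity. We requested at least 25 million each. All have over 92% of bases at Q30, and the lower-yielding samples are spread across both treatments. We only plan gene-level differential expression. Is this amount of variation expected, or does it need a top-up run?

That variation is expected, and you don't need a top-up. Your yields sit within about 12% of the midpoint, which is good balance for an equimolar pool, given small differences in quantification, pipetting and clustering. Every library exceeds your requested depth, quality is high, and yield isn't tied to treatment.

You can go ahead with the analysis:

1. Run FastQC and MultiQC, and trim adapters if they show up.

2. Quantify with Salmon and tximport, or with STAR and featureCounts, checking that the strandedness setting matches the library kit.

3. Give DESeq2 or edgeR unnormalised counts. Both account for library size, so there is no reason to downsample. A reasonable filter keeps genes with at least 10 counts in as many samples as your smallest group.

4. Look at a PCA before testing. If the bees came from several colonies represented in both treatments, include colony in the design, since it often explains substantial variation in bumblebee expression.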